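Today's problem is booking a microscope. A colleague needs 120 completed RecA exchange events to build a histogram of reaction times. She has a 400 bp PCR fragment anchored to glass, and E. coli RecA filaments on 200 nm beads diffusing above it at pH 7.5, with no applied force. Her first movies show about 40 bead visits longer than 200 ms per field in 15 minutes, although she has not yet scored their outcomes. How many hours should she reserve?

You might divide 120 by 40 and book an hour. But visits are not products, and with this target she could record all week and collect very little. In this assay, a short duplex paired to its very ends almost never exchanges at pH 7.5. So the schedule begins with new DNA.

She keeps a 400-nucleotide strand, anchored at its 5′ end and fully complementary to the invader, and covers only its middle 320 nucleotides with the outgoing strand. That leaves 40 exposed at either end, probably giving the filament an easier start.

She makes the three strands in separate PCRs, with nested primers for the outgoing one. Each unwanted strand gets a 5′-phosphorylated primer and is digested with lambda exonuclease. She gel-purifies the strands, anneals the target and purifies it again, because leftover anchor strands could catch beads. With the bead on the invader's 5′ end, she forms filaments using 2 µM RecA, 2 mM ATP and ATP regeneration at pH 7.5.

Now we can calculate. Fields equal desired products divided by the product of three numbers: encounters per field, the fraction surviving a wash, and the fraction of survivors moving like a full-duplex standard. Take 0.15 and 0.65 as starting fractions. Then 120 / (40 × 0.15 × 0.65) comes to 31 fields, or about eight hours of recording.

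She should add time for setup and for controls with no RecA, heterologous DNA or ADP, which should give a few percent at most. She should also confirm displacement by moving the bead to the outgoing strand and looking for release above control levels. Our starting fractions have thin support, so pilot values should replace them.

Finally, tails may let exchange begin by annealing. If her histogram must describe initiation within intact duplex, she needs blunt ends, pH 6.5 and roughly three times the booking.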